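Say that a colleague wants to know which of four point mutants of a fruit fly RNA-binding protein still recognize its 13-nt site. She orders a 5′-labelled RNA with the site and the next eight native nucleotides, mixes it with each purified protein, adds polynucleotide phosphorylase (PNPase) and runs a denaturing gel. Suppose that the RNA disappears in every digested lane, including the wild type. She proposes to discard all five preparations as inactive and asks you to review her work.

These lanes do not justify discarding anything. PNPase can degrade a short site with a 3′ tail even when a protein binds it, and the bare site may be at least partly protected. Labs differ in what they find, so she should first digest two RNAs side by side with wild-type protein: her current one and one ending 0–1 nt after the site. She should score full-length survival against protein without PNPase, with BSA and nonbinding RNA as negative controls. If only the trimmed RNA is protected, she should assess the mutants on that.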